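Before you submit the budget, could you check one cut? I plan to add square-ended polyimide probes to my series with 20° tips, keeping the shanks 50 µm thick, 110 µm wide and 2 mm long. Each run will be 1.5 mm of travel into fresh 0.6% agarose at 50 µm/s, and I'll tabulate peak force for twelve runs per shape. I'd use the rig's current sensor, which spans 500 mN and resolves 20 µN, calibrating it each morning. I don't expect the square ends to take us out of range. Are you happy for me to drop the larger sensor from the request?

How much force should a square end need? Its face is 50 by 110 µm, or 0.0055 square millimetres. Agarose at 0.6% is soft, with a modulus of roughly ten kilopascals. A small punch can need a pressure well above that, so I'll allow 100 to 500 kilopascals. That gives about 0.5 to 3 mN.

Does friction add much? The perimeter is 0.32 mm, so full insertion buries about half a square millimetre of surface. Even a few kilopascals of shear adds only a millinewton or two. At 50 µm/s, I don't expect rate effects to change the order of magnitude. My generous total is about 5 mN, or 1% of your range.

Could the probe ever deliver 500 mN? I'll take polyimide's modulus as about 3 GPa. A 2 mm shank of this section, clamped at the base with its tip held by the gel, buckles at roughly 17 mN. A stiffer grade might reach 50 mN. It would bend long before overloading the sensor. Would buckling spoil ordinary runs, then? That seems unlikely, since the expected load is several times lower and the gel steadies the tip as it indents.

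What about the small end of the scale? A sharp tip peaking at only 0.3 mN would still span fifteen resolution steps. Twelve runs per shape should show a useful difference. Each run lasts 30 seconds, leaving little time for drift, and morning calibration covers changes between days. A larger sensor would probably resolve these forces less well.

Yes, I'm happy for you to drop it. I'm confident the current sensor has ample range for both shapes.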